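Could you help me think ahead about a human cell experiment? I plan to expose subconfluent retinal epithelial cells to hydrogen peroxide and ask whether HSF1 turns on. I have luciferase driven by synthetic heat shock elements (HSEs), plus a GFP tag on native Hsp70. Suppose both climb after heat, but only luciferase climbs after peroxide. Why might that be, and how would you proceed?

Keep the luciferase response as a candidate and test its dependence on HSF1 directly. The flat GFP reading cannot settle the matter, because detecting heat does not show that a reporter can detect peroxide.

This kind of split is known in one laboratory strain of budding yeast, where peroxide can induce a synthetic HSE reporter while tagged native targets barely respond. Results are not consistent between labs, and in human cells it is a possibility you need to check. Even in yeast the cause is unknown. Hsf1 may favor different HSEs under different stresses, or other regulators or assay differences may be responsible. Your flat reporter could be the accurate one.

I would proceed in this order.

1. Repeat the comparison in three independent cultures at the confluence you intend to use. Include a matched mock, heat, and two peroxide doses, with early and late samples. Choose treatments your cells tolerate, since yeast recipes may not transfer.
2. Normalize each signal to the amount of viable cells and compare it with the mock from the same time. If only heat works on repetition, examine target mRNA before reporting no detectable activation. If heat also fails, check cell density and both assays.
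3. If the split persists, measure mRNA for Hsp70 and another HSF1 target. This can reveal transcription that the protein reading misses.
4. Mutate the HSEs in the luciferase promoter and repeat the exposure alongside the intact construct. Together with mRNA, this is the first thing to try, though it may not resolve everything. Lost induction supports a role for those elements. Unchanged induction means you should not attribute the signal to HSF1.

If you find a dose, time and confluence at which both reporters detect peroxide, require agreement there. Otherwise, continue with luciferase and describe it as a reporter response until you have evidence that it needs HSF1.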